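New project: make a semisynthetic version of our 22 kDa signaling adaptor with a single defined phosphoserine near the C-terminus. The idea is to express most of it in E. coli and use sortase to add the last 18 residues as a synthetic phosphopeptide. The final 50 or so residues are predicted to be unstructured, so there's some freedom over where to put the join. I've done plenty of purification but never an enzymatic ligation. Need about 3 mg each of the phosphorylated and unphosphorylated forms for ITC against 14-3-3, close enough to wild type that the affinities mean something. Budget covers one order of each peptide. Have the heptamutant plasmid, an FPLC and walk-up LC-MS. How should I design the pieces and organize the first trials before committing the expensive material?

Put the join where the native sequence needs the fewest substitutions to become the five-residue sortase motif, replacing residues so the length stays unchanged. Aim for at least eight to ten native residues between the motif and the phosphoserine, clear of the 14-3-3 groove and any second binding site. Check the five or so residues before the motif too, since a run of aspartates and glutamates there can slow ligation even in a disordered tail. If you find one, move the join or accept one extra glycine before the motif. A slightly longer peptide is worth it for a better junction.

Express the protein through the full motif, followed by a short spacer starting with glycine and a His tag, which ligation removes. The peptide supplies the motif's final glycine, so it needs a free N-terminal glycine. One usually works, while two are safer at the cost of another possible substitution. Keep the native C-terminal acid, since 14-3-3 can recognize it. Order 15 to 20 mg of each at 95% purity or better, but only after your protein ligates well to cheap triglycine.

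Then run 20 µL trials with the unphosphorylated peptide, which may react more slowly than a large excess of triglycine. Start with 50 µM protein, 250 µM peptide and 2.5 µM His-tagged sortase in 50 mM HEPES, 150 mM NaCl and 0.5 mM TCEP, pH 7.5, at room temperature. No calcium is needed. Neutralize the peptide stocks, as residual TFA can acidify the reaction. Take acid-quenched LC-MS samples at 10, 30, 60, 120 and 240 minutes, and pick the time when product peaks. If hydrolysis competes, use more peptide, less enzyme or 4 °C. Confirm once with the phosphopeptide.

For each preparation, allow 10 mg of protein and about 5 mg of peptide. Pass the reaction promptly over nickel resin with 20 mM imidazole to remove enzyme and starting material, then gel filter into the same buffer batch as your 14-3-3. Hydrolyzed protein also flows through nickel, so check by LC-MS and remove it by ion exchange if needed.

Expect little or no binding without the phosphate. Titrate the free phosphopeptide too, as a benchmark. If no junction is acceptable, choose expressed protein ligation before ordering, since it needs only a cysteine at the join.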